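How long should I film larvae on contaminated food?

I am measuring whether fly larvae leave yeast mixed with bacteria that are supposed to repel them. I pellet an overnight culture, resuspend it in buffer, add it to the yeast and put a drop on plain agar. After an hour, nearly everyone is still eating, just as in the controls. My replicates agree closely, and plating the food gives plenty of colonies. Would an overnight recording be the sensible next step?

Departure counts depend on the plate under the food as well as on the bacteria in it. Larvae quickly abandon stationary-phase Erwinia carotovora (Ecc15) on nutrient agar but stay with it on plain agar. The likely reason is that the cells need fresh nutrients, beyond yeast paste, to make their still unidentified cues. Colonies only show viability, and replicates can agree because they all lack the cue.

Before filming longer, run LB agar beside your present plates. Combine 100 µL of an OD600 200 suspension in PBS with 0.5 g of yeast. Spot 100 µL per plate and let it sit there for 30 minutes at room temperature. Then add 40 or more rinsed second-instar larvae and follow the fraction off the food in darkness for at least 2.5 hours. Do three independent experiments in triplicate.

Include Ecc15 on LB, where most should leave. They should remain on clean yeast and on density-matched heat-killed cells or harmless E. coli, also on LB. If your species still does nothing, extend the recording, since not every bacterium repels quickly.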